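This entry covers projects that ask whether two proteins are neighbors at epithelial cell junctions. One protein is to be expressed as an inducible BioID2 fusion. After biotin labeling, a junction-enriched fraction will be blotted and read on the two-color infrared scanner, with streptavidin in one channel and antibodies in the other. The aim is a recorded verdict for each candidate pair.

1. **Verify localization and include a ligase-only lane.** A correctly placed bait that clearly labels the candidate above this background settles the pair.
2. **Do not convert intensity into distance.** However precise, the scanner measures only biotin in the sample. The established example uses BirA* and isolated Dictyostelium centrosomes, where γ-tubulin shows weakly even as the bait, while strongly labeling its neighbor CDK5RAP2. Treat this as a possibility for our proteins.
3. **Make any weak or absent candidate the bait.** This is the essential step, because labeling may be much clearer in reverse. Stay with BioID2 to simplify comparison.
4. **Assess the new fusion by its location and its labeling of other proteins.** Demanding a bright band from the fusion itself can eliminate a useful line.
5. **Scan both lines beside the control, with antibodies to both proteins.** This prevents confusing the new fusion's band with the original bait's.
6. **Record the verdict.** With nothing above background, check expression, enzyme activity and biotin. With only other bands labeled, enter "unconfirmed" and change methods, as both directions can fail. With the original bait distinctly labeled above background, enter "neighbors."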